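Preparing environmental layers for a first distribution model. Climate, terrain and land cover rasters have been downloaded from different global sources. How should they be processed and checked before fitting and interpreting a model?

Put everything on one grid, check what the values mean, and then reduce the layers to a small set that makes biological sense. Choose a resolution no finer than your coarsest important layer or your record accuracy, often 1 km. Crop to the area the species could plausibly reach, preferably in an equal-area projection, and match every layer to one template. The R package terra handles all of this.

Use bilinear interpolation for continuous layers of similar resolution, and averaging when coarsening. Calculate slope from the original elevation model before aggregating, or you will flatten the terrain. Convert fine land cover categories to percentage cover per cell, or use nearest neighbour if you keep them as categories.

Read each source's documentation for units, scale factors, missing-value codes and dates, which should roughly match your records. Temperature may be stored multiplied by ten, and zero cover must remain distinct from missing data. Apply a common mask, map each layer, and inspect values at a few places you know. Count the records that land on missing cells, since software may drop them silently, especially along coasts.

Next, choose about five to eight predictors, allowing roughly ten presences for each. Where correlations exceed about 0.7 or variance inflation factors exceed 5 to 10, keep the more biologically direct variable. Add up the land cover layers too: if they total 100, one class cannot rise without another falling, so merge similar classes and omit at least one. Principal components are an alternative when prediction matters more than explanation.

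Keep one record per cell, fit a simple model, and test it with spatial blocks. Read response curves only where you have data, remembering that standard plots can create impossible combinations, such as cover totalling 150 percent. In consensus land cover such as EarthEnv, a forest score of 40 can mean partial forest or disagreement among source maps. With such layers, map each cell's highest land class score, and withhold habitat claims if it is lower at suitable sites than across the background. Before predicting elsewhere, use a MESS map to flag unfamiliar conditions. Script the whole process and leave the downloads untouched, because you will almost certainly rerun it.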